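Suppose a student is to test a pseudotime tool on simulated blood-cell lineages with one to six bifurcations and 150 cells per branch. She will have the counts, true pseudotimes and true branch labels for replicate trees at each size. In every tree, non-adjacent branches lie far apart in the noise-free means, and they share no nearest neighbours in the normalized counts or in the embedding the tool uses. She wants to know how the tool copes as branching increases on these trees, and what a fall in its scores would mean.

**Question 1. When can falling accuracy on simulated trees give a misleading picture of a tool, and is that a risk here?**

It can mislead when endpoints or branchpoints lie near earlier segments, so that a method may join parts of the tree that should stay apart. These short-circuits are common in embeddings of Splatter trees with largely default count settings, and Monocle2's pseudotime accuracy falls as they increase. Whether they come from too little divergence, or from noise or embedding, is unsettled. Her branches, however, are separate in the means, the counts and the embedding. The problem is absent under either explanation, so the ordinary analysis applies.

**Question 2. How should she carry out the test?**

She should run the tool on every replicate at all six sizes, using the same preprocessing rules and supplying the true root where one is required. For each run, she scores pseudotime by its rank correlation with the true values. She scores branch assignment against the true labels, for example with the adjusted Rand index. She then plots both scores against bifurcation count, showing the spread among replicates. Any crashes or timeouts should be listed at the size where they occur and charged to the implementation. She has no reason to regenerate trees, stop at four bifurcations or put the larger trees in a separate report.

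**Question 3. If accuracy drops on the larger trees, what should she conclude?**

She should conclude that the tool handles these more complex trees less well. It was given distinct branches in an embedding that kept them distinct, so overlap cannot excuse its errors. Removing the difficult trees would conceal the very weakness she set out to measure. She should score all six levels and attribute any decline to the method.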